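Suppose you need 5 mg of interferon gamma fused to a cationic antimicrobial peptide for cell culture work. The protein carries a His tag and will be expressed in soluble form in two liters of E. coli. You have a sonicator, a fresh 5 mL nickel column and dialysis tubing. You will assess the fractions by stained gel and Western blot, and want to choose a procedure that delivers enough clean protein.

**1. Why is it risky to sonicate, spin and load straight away?**

Solubility does not guarantee capture. His-tagged cationic fusions can pass into the flow-through and wash, leaving an eluate dominated by contaminants. Overnight exposure to the detergent sarkosyl improves binding, purity and yield, and that benefit extends to interferon gamma fusions. The reason is unsettled. It could loosen the protein around an obscured tag, or separate it from aggregates, membrane debris or nucleic acids.

**2. What procedure should you follow?**

Sonicate in 40 mM Tris pH 8.0 containing 500 mM NaCl and EDTA-free protease inhibitors. Leave the debris in, and add 10 mL of 2% sarkosyl per 90 mL of lysate to reach 0.2%. Stir gently for 15–18 hours at room temperature. This is the stage to follow most closely: detergent and incubation work as a combination, and how much each contributes is unresolved.

The next morning, clarify the lysate, load it and wash the column. Run a gradient to 500 mM imidazole in buffer that contains 0.2% sarkosyl. Pool the cleanest fractions and dialyze them against 166 mM sodium bicarbonate pH 8.0, adding 333 mM NaCl if you wish. Blot the flow-through and wash to see how much escaped. If the fusion shows clipping, try a briefer or cooler incubation, and confirm that capture holds up.

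**3. Does a clean band mean the protein is ready for cells?**

No, it still needs functional testing. β-Galactosidase retains its specific activity through this procedure and comes out of dialysis with no detectable sarkosyl. Equally complete removal is not established for cationic fusions, nor is the survival of interferon or antimicrobial activity. Assay both activities after dialysis. Turn to sodium deoxycholate if sarkosyl causes irreversible inactivation, and otherwise make your 5 mg with the overnight sarkosyl procedure.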